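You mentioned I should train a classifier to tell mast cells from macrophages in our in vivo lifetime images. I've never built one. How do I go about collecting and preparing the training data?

Build the training set around cells whose identity you know independently of lifetime. If you label them by eye from lifetime images, the classifier will only learn your assumptions.

1. Get reference labels. With ethical approval, image marked skin due for biopsy or excision, then stain for tryptase (mast cells) and CD68 or CD163 (macrophages). Section parallel to the surface and match cells using vessels, follicles and collagen. Freshly excised skin is easier to match, but its lifetimes drift, so image promptly.

2. Aim initially for 100 to 200 cells per class from ten or more people. Extra donors help more than extra cells. Include resting and activated cells, plus an "other" class for fibroblasts and similar bystanders.

3. Standardise acquisition. Fix the wavelength, pixel size and scan time, log depth and power, and measure the instrument response and a reference dye each session. In living human dermis at 760 nm, long-lifetime mast cells tend to be dimmer than short-lifetime ones. Check this on your setup and set exposure and detection thresholds for the dim group, or it will be underrepresented.

4. Outline each cell and fit all decays identically. A two-component fit needs at least a few thousand photons, so bin pixels or pool the whole cell. Set exclusion rules beforehand.

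5. Make a spreadsheet with one row per cell, recording donor, label, both lifetimes, their amplitude ratio, mean lifetime, area, circularity and granularity. Set uncertain matches aside.

6. Split by donor, holding out one person at a time, because cells from the same person resemble each other and inflate accuracy. Do any scaling or feature selection on the training donors only.

Start with logistic regression or a random forest in scikit-learn, and report sensitivity and specificity for each class. Neural networks usually need much more data.

If biopsies are impossible, use cells isolated from skin, or consensus labels from two experts blinded to lifetime. Both are weaker, since culture shifts lifetimes and morphology overlaps. Don't train on culture brightness, as the order of the two mast cell groups can reverse in skin.

Before collecting in bulk, take two specimens through the whole process. Matching cells to histology is usually the hardest part, and an asymmetric ink mark helps preserve orientation.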